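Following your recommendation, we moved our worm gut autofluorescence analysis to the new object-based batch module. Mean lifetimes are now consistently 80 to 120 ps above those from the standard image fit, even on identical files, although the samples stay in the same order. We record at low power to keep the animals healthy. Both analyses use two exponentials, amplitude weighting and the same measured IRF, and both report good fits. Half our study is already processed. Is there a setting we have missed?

My best bet is that the standard image fit is biased low by your low photon counts. An object fit typically pools photons before fitting, whereas the image fit works on sparse pixel decays, which may hold too few late photons to define the slow tail. Least squares weighted by observed counts tends to underestimate lifetimes there, even when the fit looks good. The offset doesn't appear with every sample or fitting method, so check it in your own data.

The setting to look for is the fitting method, though changing it alone may not close the gap. On three or four files, select Poisson maximum likelihood in both analyses, if available, and increase the image binning until each decay holds several thousand photons. If the image values rise towards the object values, you have the cause, with no need for more laser power.

If the gap remains, sum the pixels within one identical mask and fit that decay in the standard software. Agreement with the batch module points to averaging or thresholds, since bright gut granules dominate a pooled decay while a map average may count all retained pixels equally. Disagreement points to settings, so match the background offset, IRF shift, fit window and incomplete decay correction.

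Provided that summed decay agrees, I'd keep the object module and rerun the whole study through it with fixed settings. Avoid mixing methods or subtracting 100 ps, because the bias can vary with brightness. The preserved ranking is reassuring, but recalculate your effect sizes.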